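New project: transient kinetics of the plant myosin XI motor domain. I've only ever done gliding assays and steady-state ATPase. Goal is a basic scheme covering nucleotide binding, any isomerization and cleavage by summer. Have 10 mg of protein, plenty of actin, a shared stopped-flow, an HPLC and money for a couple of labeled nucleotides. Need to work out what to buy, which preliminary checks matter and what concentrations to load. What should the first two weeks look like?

Spend week one on nucleotide binding without actin, and week two on single turnovers and a first look at actomyosin. Buy mantATP and mantADP, preferably the single-isomer 2'-deoxy versions, since mixed isomers can add phases. At roughly 100 kDa you have 100 nmol of motor, so budget a quarter for now and freeze the rest in aliquots.

Use the first two days to check nucleotide purity and copurified ADP by HPLC, confirm that the motor pellets with actin and releases with ATP, and compare mantATP and ATP turnover. Stick to one condition, such as 25 mM HEPES pH 7.4, 50 mM KCl, 3 mM MgCl2 and 1 mM DTT at 20 °C. Measure the dead time and record protein-only and nucleotide-only blanks.

Next, mix 0.2 µM motor with 2 to 20 µM mantATP, exciting at 365 nm with a 400 nm long-pass emission filter. All concentrations here are final, so load double. Average five shots and plot observed rate against concentration for the apparent association constant. If background is high, excite through tryptophan at 295 nm. Repeat with mantADP, then displace it with 1 mM ATP for the off rate.

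In week two, follow tryptophan fluorescence with 1 µM motor and 5 µM to 1 mM ATP. If there is a signal, its limiting rate may reflect isomerization or cleavage. Run single turnovers with 0.3 µM mantATP and 1.5, 3 and 6 µM motor, recording through product release. Finally, mix 0.5 µM phalloidin-stabilized actomyosin with ATP and follow light scattering. Myosin XI can be very fast, so cool to 10 °C if amplitude disappears into the dead time.

Arrange access to a quench-flow now, because assigning cleavage needs a chemical measurement on the millisecond scale. Failing that, hand quenching and HPLC can estimate the cleavage equilibrium if phosphate release is slow enough, leaving the rate assignment provisional.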